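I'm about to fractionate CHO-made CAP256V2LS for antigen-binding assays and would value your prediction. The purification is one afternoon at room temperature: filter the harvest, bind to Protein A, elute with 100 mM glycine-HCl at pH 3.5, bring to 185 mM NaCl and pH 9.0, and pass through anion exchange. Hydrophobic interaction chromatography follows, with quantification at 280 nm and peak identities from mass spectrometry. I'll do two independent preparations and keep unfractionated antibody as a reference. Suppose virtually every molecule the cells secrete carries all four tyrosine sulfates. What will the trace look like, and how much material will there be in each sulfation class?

The step that catches my eye is the pH 3.5 elution, because sulfotyrosine is an aryl sulfate ester and acid hydrolyses it. If that happened here, you would create less-sulfated forms and mistake them for something the cells made. But how harsh does the acid have to be? Deliberate desulfation uses something like 1 M HCl near boiling for several minutes. Your eluate has roughly three thousand times less acid and is some 70 degrees cooler, which together should slow the reaction by something like a millionfold. Even an hour before neutralization would cost a negligible fraction, and the ester is also stable for an afternoon at pH 9.0. So what reaches the hydrophobic interaction column should have the same sulfation as what was secreted.

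I therefore expect one dominant peak, containing the four-sulfate antibody, with two sulfates on each heavy chain's CDR H3. Sulfates make those exposed loops more hydrophilic, so this species should come off earlier in the descending salt gradient than less-sulfated forms would. The later positions, where antibody with three, two, one or no sulfates would elute, should be at or near baseline.

Virtually all the antibody area at 280 nm should fall in the four-sulfate class, with traces at most in each of the others. Both preparations should look alike. You'll have one useful fraction for the binding assays, and it should bind essentially like your unfractionated reference.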